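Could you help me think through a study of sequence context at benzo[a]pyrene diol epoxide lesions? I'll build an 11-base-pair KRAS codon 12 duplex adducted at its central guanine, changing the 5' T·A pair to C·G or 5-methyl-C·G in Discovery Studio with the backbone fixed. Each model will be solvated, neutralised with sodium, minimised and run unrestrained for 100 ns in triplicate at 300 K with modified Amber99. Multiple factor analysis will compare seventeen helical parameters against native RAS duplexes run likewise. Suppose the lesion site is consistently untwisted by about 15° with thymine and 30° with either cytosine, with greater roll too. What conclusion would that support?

I'd first ask whether editing the base could create the distortion. Replacing T·A with C·G preserves the pair's dimensions and keeps a pyrimidine–purine step, while the cytosine methyl sits in the major groove where thymine's did. Any strain from fixing the backbone should relax within picoseconds to a few nanoseconds of release, against 100 ns of simulation. Intrinsic differences in mean twist among TpG, CpG and methylated CpG are roughly a few degrees. They would need to reach 15° to explain your contrast, and 30° is most of a normal 34–36° step. Even if your native duplexes aren't exact sequence matches, the edit is unlikely to account for that. Methylation can add a few degrees of roll by itself, so small roll differences deserve less weight.

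The other question is what has time to happen. Local twist, roll and backbone substates generally exchange over picoseconds to nanoseconds, and sodium settles over roughly tens of nanoseconds, so three consistent runs should resolve a shift this large. End fraying mostly affects one or two pairs, and your lesion has five on each side. By contrast, moving the pyrene between minor-groove and intercalated states probably takes microseconds or much longer. Your runs will therefore describe the conformer you built, without establishing which one dominates in solution. That limits the scope but leaves the comparison valid.

The result would support the conclusion that, for this adduct stereoisomer, starting conformation and force field, the 5′ neighbour modulates lesion-induced distortion. A C·G pair gives about twice the local untwisting of T·A, with greater roll, and methylation adds no evident further untwisting. Since thymine and methylcytosine both carry a 5-methyl group, the difference follows base-pair identity, plausibly through the partner guanine's amino group in the minor groove. Consequences for repair or codon 12 mutation frequency would remain hypotheses to test.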